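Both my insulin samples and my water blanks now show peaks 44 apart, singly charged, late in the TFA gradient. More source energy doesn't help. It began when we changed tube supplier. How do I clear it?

That's almost certainly polyethylene glycol or a PEG-based surfactant (repeat 44.026 Da), most likely from the new tubes. The repeats are covalent, so source energy won't remove them.

First compare a gradient with no injection, fresh water that has touched only rinsed glass, and your sample diluent after an hour in a new tube. Run them in that order. Peaks only in the last confirm the tubes, while peaks without an injection mean that the solvents or LC are contaminated too.

- Go back to the old tubes and remake everything that touched the new ones, including TFA stocks and needle wash. Use glassware that has never seen detergent.
- With the MS disconnected, flush the lines and injector with water, then 50:50 isopropanol and acetonitrile. Wash the column for 20 to 30 volumes at reduced flow, and replace the guard.
- If the peaks still elute, rerun after a much longer equilibration. Growth points to solvent A or its line, while no change suggests the injector or column.
- If a constant background remains, clean the spray shield and inlet.

Prepare fresh insulin in low-binding polypropylene that you've tested, since it sticks to glass. For irreplaceable samples, use cation exchange cleanup, because C18 tends to retain PEG too. Meanwhile, diverting the flow after insulin elutes will keep the source clean.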